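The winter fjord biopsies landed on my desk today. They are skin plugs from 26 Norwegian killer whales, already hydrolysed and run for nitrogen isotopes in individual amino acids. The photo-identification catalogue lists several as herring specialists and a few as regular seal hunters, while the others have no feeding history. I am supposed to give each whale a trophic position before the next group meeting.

Most people would start with glutamic acid minus phenylalanine and the usual 7.6‰ per step. That would put these predators near level 2, among the grazers. The gap grows too slowly in whales, partly because phenylalanine itself seems to become enriched.

Proline is more believable for this population's skin, so I'll use TP = 1 + (Pro − Phe − 3.1)/4.5, leaving out small peaks with poor duplicates. The catalogued animals go first. If herring sit at 2.7, their specialists should be around 3.7, with seal hunters higher. I need that check because labs have had mixed success, and the formula can even put species in the wrong order. A bad miss means I stop relying on it.

Each estimate will carry roughly 1.5 levels of uncertainty. Much of that is shared, so I can compare these biopsies with one another, though not with teeth or other populations.

Someone will ask who takes the odd seal. Threonine is no dependable answer in skin. I'll cluster the untransformed amino acid profiles, using Euclidean distance and complete linkage, and see where the catalogued whales fall.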